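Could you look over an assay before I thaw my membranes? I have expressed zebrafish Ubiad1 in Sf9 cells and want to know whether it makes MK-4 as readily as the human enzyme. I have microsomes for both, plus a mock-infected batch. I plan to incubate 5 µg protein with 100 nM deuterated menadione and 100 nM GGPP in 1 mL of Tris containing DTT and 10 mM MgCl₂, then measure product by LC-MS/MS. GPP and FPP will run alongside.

Take the MgCl₂ out of your master mix first. Although customary for this enzyme family, it suppresses MK-4 formation by human UBIAD1 in microsomes, where GGPP works best with none added. It stimulates the GPP and FPP reactions up to 30 mM. Your recipe could handicap the human reference and distort the species comparison.

Start with 100 mM Tris-HCl, pH 8.5, and 1 mM DTT, keeping your substrate and protein amounts. For each enzyme and each donor, run 0, 0.1, 1, 10 and 30 mM added MgCl₂. Include mock and DTT-free controls, which should give little product. Calculate the GGPP loss as 1 − (rate with added Mg²⁺ / rate without), and supplement only where you see a gain.

Do not assume the fish enzyme follows the human pattern. Results differ between labs, and purified human enzyme can be stimulated by magnesium even with GGPP. Check pH for both preparations too, covering at least 7.0 to 9.0.

Finally, compare the species in one shared buffer and at their own optima, allowing for expression and stating the magnesium each time.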